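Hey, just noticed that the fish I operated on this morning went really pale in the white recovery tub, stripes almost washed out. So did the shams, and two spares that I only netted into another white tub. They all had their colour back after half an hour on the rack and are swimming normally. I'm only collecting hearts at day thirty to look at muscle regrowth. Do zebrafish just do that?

They do, yes. It's called background adaptation: on a pale surface, zebrafish draw the pigment in their melanophores into the centre of each cell, so the stripes fade within minutes. It spreads out again in darker surroundings. Handling stress can add to the blanching through the same pigment movement.

Your spares make a handy control, since they paled without anaesthetic or surgery. With everyone back to normal colour and swimming well, there's no reason to expect any effect on muscle regrowth at day thirty, and I'd keep them all in the study.

For the usual postoperative checks, these are the useful distinctions:

- Fading in a white tub that reverses on the rack needs no action.
- Pallor that persists in the home tank, especially with pale gills or bleeding from the incision, can indicate blood loss and needs prompt attention under your protocol.
- Laboured breathing, poor balance, clamped fins or continued refusal of food tell you more than colour alone, particularly over the first couple of days.

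You can carry on with the white tubs, which make bleeding easy to spot. If you'd like to judge colour during recovery next time, use a clear tank on a dark mat for both resected fish and shams, and the stripes should hold much better.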